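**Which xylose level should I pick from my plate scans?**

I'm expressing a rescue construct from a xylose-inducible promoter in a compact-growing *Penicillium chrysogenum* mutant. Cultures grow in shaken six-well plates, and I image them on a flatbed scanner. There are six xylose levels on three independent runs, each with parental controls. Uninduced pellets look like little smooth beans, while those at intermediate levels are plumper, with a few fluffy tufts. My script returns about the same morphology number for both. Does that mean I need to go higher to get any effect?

Those tufts on formerly smooth pellets are the clue. They may be normal hyphae returning in places. Tufts stretch the convex hull, so solidity (area/hull area) drops, while plumper pellets have a lower aspect ratio. Your score is roughly (solidity/aspect ratio)^1.5, so the two changes can cancel on any imaging device. You may already have partial rescue.

Put some tufted pellets under a microscope and compare them with the scanner masks to rule out tearing or poor thresholding. Do check, because this explanation has only slim support, from *A. niger* in flasks.

Next, chart diameter, aspect ratio, solidity and percent pelleted (100 × pellet area / all fungal area) individually against xylose. Leave out mats, and make sure the scanner detects loose mycelium. Take differences from the parent at each level, using runs as replicates for your intervals. Choose the level with the smallest differences in diameter, aspect ratio and percent pelleted, noting any conflicts. If the tufts are healthy, keep solidity out of that decision.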